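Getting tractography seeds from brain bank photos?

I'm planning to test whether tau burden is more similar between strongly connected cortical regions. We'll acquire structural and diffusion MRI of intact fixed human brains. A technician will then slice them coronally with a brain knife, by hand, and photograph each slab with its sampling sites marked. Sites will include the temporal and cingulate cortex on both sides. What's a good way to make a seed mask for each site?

Your seeds depend on recovering the shape of each cut in the MRI, and that shape is generally curved. It's tempting to pick the best oblique slice and warp the photo onto it. But sliding pixels around a plane can't retrieve anatomy that lies ahead of it or behind it, and a seed on the wrong bank of a sulcus can give you different tracts.

First, strip each photo's background, mask any damage, make it grayscale and reduce it to the structural scan's resolution. For the cost, sum the Euclidean distances between eight-neighbor MIND (modality independent neighborhood descriptor) vectors, which hold up better for this job than normalized mutual information. With a bounded, gradient-free optimizer, do the following:

1. Position the slab by eye, then run a coarse-to-fine rigid search spanning 20 mm in depth and 30° about each axis.
2. Refine it with a 3D affine fit.
3. Spread about 32 control points evenly and solve for their in-plane movement.
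4. Solve for all three components of their movement jointly.

Don't skip the last step or choke it with narrow bounds. Through-plane movement sometimes comes to 6.5 mm, and that isn't an upper limit.

As each step finishes, lay the photo's gray-white contour on the resampled scan. Look at the left, right and midline, and check the Jacobian for unrealistic stretch.

A single fit of the whole slab typically looks nearly perfect. It can miss locally when the fissure between the hemispheres has closed since scanning. If patches remain off, run the registration twice, using one hemisphere's 3D mask each time, and merge with smoothly varying weights. Support for this is slim and purely visual, so inspect the result, particularly at any cingulate blocks crossing the midline. If it's no better, revisit your initialization and bounds.

Keep the whole-slab fit if it passes, and use the rechecked blend if it doesn't. Push your marked sites through that transformation and seed there.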